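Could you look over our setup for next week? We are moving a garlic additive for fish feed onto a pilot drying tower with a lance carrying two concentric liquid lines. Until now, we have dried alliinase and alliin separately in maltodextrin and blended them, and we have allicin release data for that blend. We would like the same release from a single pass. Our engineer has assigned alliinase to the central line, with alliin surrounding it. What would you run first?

I would first run alliin through the central line with alliinase surrounding it. Under mild conditions, conversion during drying threatens your yield more than enzyme damage does. Your droplets will still dry from the outside in, so central enzyme stays active longest, and alliin probably diffuses in and is spent early. That could waste a fifth or more of your allicin. The estimate comes from laboratory scale, so run the engineer's arrangement second, at matching flows and loadings. Assay both powders after an hour in water, using your existing blend as the target.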